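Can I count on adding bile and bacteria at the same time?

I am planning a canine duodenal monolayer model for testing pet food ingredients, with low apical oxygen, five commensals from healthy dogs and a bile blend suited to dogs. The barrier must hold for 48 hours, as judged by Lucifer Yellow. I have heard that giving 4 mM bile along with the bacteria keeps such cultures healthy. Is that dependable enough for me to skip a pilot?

Best answer: It is the right condition to try first, but run the pilot.

In low-oxygen human duodenal monolayers cultured with dendritic cells, 4 mM bile by itself kills most cells within a day, although it is harmless in air. Commensals by themselves break the barrier. With both, the cells survive and the barrier holds. Anyone who insists that each ingredient be safe separately ends up diluting the bile or cutting the inoculum without reaching the condition that works.

That protection is firm for a particular human donor, four-strain community and bile mixture through one day of static culture. You are changing the species, the bacteria and the bile, and doubling the time, so it might not carry over. Dose matters too: at 12 mM, submerged human cultures leak even with bacteria.

Here is how to find out for your system.

1. On one plate, assign triplicate inserts to no additions, 4 mM bile, bacteria, and bile plus bacteria. Provide a set for each time point if your staining ends the culture.

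2. Use your own bile blend and your final oxygen conditions. A pilot in air can miss bile toxicity altogether.

3. Give the combined wells both ingredients at once. The human model uses 10^4 bacteria of each strain per 24-well insert, which is a reasonable starting point.

4. Measure Lucifer Yellow permeability and stain for live and dead cells at 24 and 48 hours. Appearance is not enough, since a monolayer can die and still look continuous.

5. Judge the combined wells against those with no additions. This is the deciding comparison, and damage in either single-ingredient group does not overrule it.

Should the combined wells do worse, first try 0, 2, 4 and 8 mM bile with all five strains present, and use whichever passing dose is nearest 4 mM. If they match on both measures at both times, start your ingredient tests at 4 mM.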